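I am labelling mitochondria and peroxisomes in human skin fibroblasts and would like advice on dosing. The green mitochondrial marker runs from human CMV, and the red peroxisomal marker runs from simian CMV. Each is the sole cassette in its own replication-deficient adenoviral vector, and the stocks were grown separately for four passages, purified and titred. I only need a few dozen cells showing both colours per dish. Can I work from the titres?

Yes, dose from the titres and adjust the mixture by imaging. Human and simian CMV cause trouble when they sit in tandem in one adenoviral genome, where recombination during growth can delete the gene between them and an unrelated promoter such as EF1α is needed. Each of your separately grown vectors has just one CMV promoter, so neither marker lies between related copies. Keep both stocks. Try a small grid of total doses and ratios, then choose the lowest dose that gives enough double-labelled cells with normal organelle shapes.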